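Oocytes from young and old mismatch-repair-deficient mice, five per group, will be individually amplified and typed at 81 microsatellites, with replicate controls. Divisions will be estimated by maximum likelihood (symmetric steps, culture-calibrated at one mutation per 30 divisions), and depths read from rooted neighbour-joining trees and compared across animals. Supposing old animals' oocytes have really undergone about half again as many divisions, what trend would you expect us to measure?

I'll start with whether this clock has enough range. Taking the rate as per locus, 81 loci give about 2.7 mutations per division. If young oocytes are roughly 20 to 30 divisions deep, they carry about 55 to 80 mutations, and old ones about 80 to 120. That is a substantial difference. Opposing steps will sometimes cancel, but at around one mutation per locus the signal is far from saturated, and the likelihood model allows for those reversals.

Next I wonder about the culture calibration, since the rate in the germ line could differ. If it were off by a factor of two, both groups' depths would be rescaled by that factor and their ratio would survive. To hide the trend, the mutation rate per division would have to be about a third lower in the lineages supplying old oocytes. I see no reason to expect that in mice with the same repair defect.

Then there is single-cell amplification, which can introduce slippage errors that look like mutations. These would add similar apparent depth to both groups, as would a slightly misplaced root. For example, five spurious divisions would turn 20 versus 30 into 25 versus 35, reducing the ratio from 1.5 to 1.4. Errors would have to rival the real mutation load to flatten it badly, and the replicate controls should reveal noise on that scale.

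So I'd expect you to measure greater oocyte depth in the old mice, at roughly 1.5 times the young value or slightly less. Individual oocytes will overlap between groups, but the per-animal averages should show the increase with age. I'd trust that direction and approximate ratio more than the absolute division counts.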